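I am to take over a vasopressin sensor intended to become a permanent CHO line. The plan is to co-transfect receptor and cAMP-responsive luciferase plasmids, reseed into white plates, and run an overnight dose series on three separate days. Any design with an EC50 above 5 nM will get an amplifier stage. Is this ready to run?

What catches my eye is that a lasting design decision rests on a temporary, uneven supply of genes. Where copy number differs greatly between cells, component levels and background differ too, which probably warps the averaged response. Repeating on three days would just repeat the bias.

My receptor would be supplied that way, so an adequate design might fail the cutoff. An angiotensin II sensor in HEK-293T can look over a hundredfold less sensitive when transiently expressed. For vasopressin in CHO that is only a suspicion, but I can't assume that adjusting DNA amounts would remove it.

I'll amend the plan so that no design is judged on its transient EC50. I'll integrate the receptor by transposon, select for about ten days at a dose that kills untransfected CHO, and transfect in the reporter. Running transient cells alongside, with identical reporter, medium and timing, should reveal any shift. The 5 nM rule will apply to the selected pool.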